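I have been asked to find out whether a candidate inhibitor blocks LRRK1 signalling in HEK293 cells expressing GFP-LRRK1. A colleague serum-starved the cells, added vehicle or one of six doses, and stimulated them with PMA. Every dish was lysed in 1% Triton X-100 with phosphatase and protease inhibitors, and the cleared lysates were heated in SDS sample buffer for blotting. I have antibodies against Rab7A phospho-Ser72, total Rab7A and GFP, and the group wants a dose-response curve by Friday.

Does the lysis buffer give me any reason to start again? Triton matters when LRRK1 has to work after extraction. Kinase immunoprecipitated from it comes down in normal amounts but has low activity, so for a reaction on beads I would use 0.3% CHAPS.

These lysates went straight into sample buffer, however. The phosphate I am measuring was attached to Rab7A while the cells were alive, and the enzyme has nothing more to do. Triton suits this readout, and it extracts about twice as much Rab7A as CHAPS would. I will use the samples as they are.

I will load equal amounts of protein, probe for phospho-Ser72 and total Rab7A, and keep both signals in the linear range. The GFP blot will tell me whether the compound changed the amount of LRRK1. For each lane, I will divide phospho-Rab7A by total Rab7A and express that ratio as a percentage of the stimulated vehicle control. Plotting those percentages against the logarithm of the dose gives the curve the group needs.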